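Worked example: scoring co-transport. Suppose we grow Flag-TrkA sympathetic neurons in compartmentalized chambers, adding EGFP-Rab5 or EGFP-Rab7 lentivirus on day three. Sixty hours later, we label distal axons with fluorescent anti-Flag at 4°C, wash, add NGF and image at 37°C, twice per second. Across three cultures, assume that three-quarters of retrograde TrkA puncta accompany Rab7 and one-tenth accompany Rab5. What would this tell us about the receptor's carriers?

Cold labelling of the distal axons marks receptors that were on the surface there, so retrograde Flag puncta represent TrkA that has been internalised and dispatched towards the soma. Rab5 marks early endosomes, while Rab7 marks late endosomes, including multivesicular bodies. At two frames per second, a carrier travelling at roughly one to two micrometres per second moves a micrometre or less between frames. Sustained movement together should therefore be easy to distinguish from chance overlap.

The main concern is that the markers are themselves regulators of traffic. Extra Rab5 can enlarge early endosomes and delay their maturation, while extra Rab7 could favour late compartments, and either might alter survival signalling. To overturn your reading, however, expression would have to change the identity of most carriers. That is unlikely with wild-type Rabs expressed from lentivirus for sixty hours. Moreover, each marker would tend to inflate its own compartment, yet Rab5 still accompanies only a tenth of the puncta. Similar TrkA speeds and flux in untransduced axons would be a simple reassurance. An effect on survival would not by itself invalidate the scoring, since you are measuring carrier identity.

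Untagged endogenous Rab and dim EGFP could also hide some associations. This may make both percentages underestimates, but detection would have to be several times worse for Rab5 to erase the gap, which is unlikely with the same fluorophore in visibly expressing axons.

The result would show that retrograde TrkA travels mainly in Rab7-positive, late endosome-like carriers, with Rab5-positive early endosomes making a small contribution. That fits a Rab5-to-Rab7 transition before or early in long-range transport. Because the markers were scored separately, the percentages cannot be added to define an unlabelled remainder. Establishing that the carriers are multivesicular would take electron microscopy, and showing that they convey survival signals would take a functional experiment.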